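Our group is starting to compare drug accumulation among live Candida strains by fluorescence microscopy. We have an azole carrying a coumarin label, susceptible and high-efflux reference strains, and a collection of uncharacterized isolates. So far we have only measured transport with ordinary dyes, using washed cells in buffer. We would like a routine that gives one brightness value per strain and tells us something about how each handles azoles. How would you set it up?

The choice that matters most is the loading medium. Your buffer routine works for rhodamine 6G, but a coumarin azole may give no visible signal in C. albicans held in PBS, whether the cells are starved or fed glucose. Susceptible strains then resemble strong pumpers. Rich medium reveals the difference, presumably because the cells are growing and need the pathway that azoles block.

Begin with a pilot, since this behavior rests on limited, qualitative evidence and may vary with species or fluorophore. Try both references in PBS, PBS plus 2% glucose, and YPAD. You want the susceptible reference bright and the high-efflux reference dim, and YPAD is the likeliest to deliver that.

For the routine itself, make a 1:50 dilution of each overnight culture in YPAD and give it two hours of shaking at 30 °C. Pipette in probe to 1 µM without changing the medium. Two hours later, wash and mount in PBS. Refine the concentration to the minimum that plainly stains the susceptible reference, as high doses saturate.

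Next, fix the imaging time with a time course. A labeled azole remains a drug, and prolonged treatment can accelerate its own entry. Membrane permeabilization is the suspected cause. If you can obtain a less potent enantiomer, run it in parallel and choose a time before the potent one pulls ahead. It is also the better probe for localization past two hours.

Your brightness value is mean cell intensity minus mean background, calculated per image and averaged across independent experiments. Compare values only within a species. Every session needs a stained susceptible reference, typically showing the endoplasmic reticulum, or its dark samples cannot be interpreted.

Finally, test efflux by loading PBS-starved cells with rhodamine and watching for signal loss after glucose addition. Determine minimum inhibitory concentrations separately, because fluorescence cannot stand in for susceptibility.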